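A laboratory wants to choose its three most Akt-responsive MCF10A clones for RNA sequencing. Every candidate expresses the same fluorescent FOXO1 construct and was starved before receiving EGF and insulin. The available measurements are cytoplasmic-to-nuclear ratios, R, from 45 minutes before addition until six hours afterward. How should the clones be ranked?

Ranking by initial peak is customary, but it assumes that only Akt drives export. Approximate the change from baseline as ΔR = A + X, where A depends on Akt and X does not. Stimulation creates both, so X survives baseline subtraction, fading after roughly an hour.

Full Akt inhibition leaves X, a transient rise. Therefore f = ΔR_inhibitor/ΔR_vehicle, calculated from population medians, estimates the contaminating share. Measure it separately with MK2206 and ipatasertib, and find where both fractions remain near zero. Rank clones by median ΔR over that shared interval, typically 90-360 minutes.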